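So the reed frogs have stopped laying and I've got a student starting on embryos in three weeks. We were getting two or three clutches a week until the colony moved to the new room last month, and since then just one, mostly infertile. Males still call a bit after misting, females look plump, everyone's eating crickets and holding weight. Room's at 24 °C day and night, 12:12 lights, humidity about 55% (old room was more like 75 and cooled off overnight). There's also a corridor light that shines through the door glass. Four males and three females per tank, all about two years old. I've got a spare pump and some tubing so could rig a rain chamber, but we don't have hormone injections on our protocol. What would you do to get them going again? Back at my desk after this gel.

I'd build the rain chamber, and restore the humidity and cool nights today. The drier, constant room is the likeliest cause, with the corridor light next. Plump females and calling males suggest they only lack the cue, so you have a good chance without hormones. With three weeks, change everything together.

- Black out the door glass and cover any equipment LEDs, since light at night can suppress calling and mating.
- Bring humidity back to 75 to 80% with a humidifier or partly covered lids, keeping some ventilation. Aim for 24 to 26 °C by day and about 20 to 21 °C at night, or the old room's values if you have them.
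- Feed heavily with gut-loaded, calcium-dusted crickets for four or five days while you build.
- Give the chamber 3 to 5 cm of dechlorinated water at about 22 to 24 °C, with plenty of emergent and submerged plants for perching and laying. Run the pump to a perforated tube overhead, screen the intake, and leave a sheltered perch.
- Put in the plumpest two or three females with your best four callers. Rain for three or four hours, starting just before lights out, for up to five nights. Change the water and collect eggs each morning, moving them to shallow dishes.

Stronger calling and amplexus within a few nights mean it's working. If the males stay quiet, try playing a recorded chorus of their species. If you get eggs but no cleavage within several hours of laying, swap males, though the first clutch after a pause can be poor anyway.

Should nothing happen by day 10, rest that group somewhere drier and rotate in another, ideally with the chamber in the old room. Ask another lab about backup embryos at that point too. Once they're laying, stagger groups a week apart so that your student has a steady supply and the females have time to recover.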